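What does a kinase have in common with a sick plant? Akt alters the few protein complexes that it binds, but examine all the complexes together and the unaltered majority conceals this. You have to fish out the Akt-bound ones to see the change.

A plant given a virus resistance gene may stay much greener yet curl as badly as ever. Grade its overall sickness and the curling dominates, so you must grade each symptom. In both cases, lumping unlike responses together makes a large effect seem small.

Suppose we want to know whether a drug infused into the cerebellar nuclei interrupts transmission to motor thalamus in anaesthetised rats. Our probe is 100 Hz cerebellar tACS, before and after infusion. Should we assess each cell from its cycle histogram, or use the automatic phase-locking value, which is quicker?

The automatic value lumps too, and so loses whatever the parts don't share. For complexes or symptoms, read groups of spikes. These groups can cancel outright, making an intact pathway look silent before we give any drug.

Choose the histograms. Cerebellar stimulation at its most effective frequencies, including ours, often locks thalamic firing to two phases about 180° apart. Unlike our earlier examples, both parts carry the effect, so we keep both. Double the phases to bring them into register, and compute locking with and without doubling in every condition and at every frequency used. Judge responsiveness by the larger value, and call a cell's locking abolished only when both have fallen to chance.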